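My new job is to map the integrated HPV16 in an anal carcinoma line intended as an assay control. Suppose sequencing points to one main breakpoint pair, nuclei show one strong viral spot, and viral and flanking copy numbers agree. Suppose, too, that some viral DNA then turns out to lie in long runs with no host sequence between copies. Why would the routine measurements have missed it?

Those measurements don't exclude a second arrangement. Virus-only and alternating arrays do coexist in cervical W12 subclones, though my line needs its own evidence. As for why, I have only untested ideas: the array has just two host junctions and perhaps a faint or merged spot, or few cells carry it.

Either way, I'll identify arrangements by fiber-FISH, scoring all virus-positive fibers. Their proportions won't give copy shares, so I'll run a single-cutter Southern blot, with a non-cutter lane for episomes, and assign the mapped array only its junction bands' fraction of the signal.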